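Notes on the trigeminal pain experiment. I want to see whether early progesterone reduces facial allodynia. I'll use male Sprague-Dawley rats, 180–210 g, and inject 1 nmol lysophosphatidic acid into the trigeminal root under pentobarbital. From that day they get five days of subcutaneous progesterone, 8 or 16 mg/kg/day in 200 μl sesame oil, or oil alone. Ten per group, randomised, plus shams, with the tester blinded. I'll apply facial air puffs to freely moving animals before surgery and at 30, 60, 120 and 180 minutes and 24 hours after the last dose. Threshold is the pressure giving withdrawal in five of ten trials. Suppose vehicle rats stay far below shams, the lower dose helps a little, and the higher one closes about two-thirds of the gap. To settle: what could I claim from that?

My first thought is that a higher withdrawal threshold could mean either less pain or a less responsive rat. Progesterone is converted to allopregnanolone, which enhances GABA-A signalling, and the first three hours after dosing are when that would matter most. To close two-thirds of the gap through sedation alone, though, it would have to blunt a brisk facial withdrawal substantially. Marked sedation generally takes considerably larger or more rapidly delivered doses than 8–16 mg/kg absorbed from subcutaneous oil. Mild calming is plausible, but I doubt it would account for an effect this size. The 24-hour reading helps, since sedation should follow drug levels and fade by then. A brief rotarod or open-field check would support that interpretation.

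I also wonder about the first dose overlapping with pentobarbital, since the two could prolong recovery from surgery. That deserves attention to warmth and breathing on the day, but the anaesthetic will be long gone at testing, and I see little reason for it to explain a graded difference days later.

Then there is what the timing allows me to say. Treatment begins on the day of injury, and every post-treatment measurement falls within a day of the last dose, when some steroid may remain in the oil depot. I therefore cannot separate protection of the root from ongoing suppression of hypersensitivity. That limits the mechanism I can claim, but either would be a real reduction in allodynia.

I would claim that five days of progesterone, started on the day of injury, dose-dependently reduces lysophosphatidic acid-induced facial mechanical allodynia in male rats, with substantial but incomplete relief at 16 mg/kg/day. I would call the lower dose effective only if its own comparison with vehicle supports that, and say the benefit lasts 24 hours if that reading holds. Lasting prevention would need testing after washout, and myelin protection would need histology.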